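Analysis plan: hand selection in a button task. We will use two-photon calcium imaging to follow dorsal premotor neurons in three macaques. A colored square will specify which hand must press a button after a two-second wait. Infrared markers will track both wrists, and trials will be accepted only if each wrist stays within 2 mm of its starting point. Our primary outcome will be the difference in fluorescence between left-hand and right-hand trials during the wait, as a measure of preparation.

Acceptance will not be taken as proof of immobility. In delayed grasping, movements too small to trigger rejection can identify the instructed hand. This rests on a single animal and is unconfirmed for button tasks or marker tracking, so we will test each subject.

**Motion analysis.** We will retain full marker trajectories and subtract their pre-cue means. For each animal, a linear classifier will predict the instructed hand from accepted trials, using cue and delay samples with tenfold cross-validation. Motion will count as informative if accuracy exceeds the 95th percentile of 1,000 label shuffles.

**Conditional analysis.** Informative motion would not establish what drives the neurons. We will therefore recompute the fluorescence difference in left and right trials matched for motion, and in equally large random subsets to control for lost power. We will also ask whether it appears in animals with uninformative motion.

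**Decision rule.** Chance-level decoding will leave the preparatory reading in place. Otherwise, differences abolished by matching alone will be classed as movement-linked, and persistent differences will be retained as candidate cue or selection signals.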